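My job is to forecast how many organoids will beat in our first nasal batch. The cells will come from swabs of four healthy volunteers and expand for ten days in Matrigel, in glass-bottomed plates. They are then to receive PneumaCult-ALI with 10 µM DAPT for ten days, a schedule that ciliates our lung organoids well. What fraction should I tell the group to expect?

I'm tempted to quote the lung figure. Yet that figure belongs to a treatment and a starting architecture together, and we're carrying over only the treatment. If a structure needs somewhere to form, the signal to make it may achieve little where that space is missing.

Our lung organoids enter differentiation with an open centre for cilia to project into. Nasal organoids often enter it solid, or with a tiny, late lumen, and can end up barely beating, probably for want of space. My forecast is therefore that the fraction may be well below the lung one, and that we might wrongly blame the swabs or the DAPT. I can't give a number, since the evidence is qualitative and labs disagree.

I'll propose splitting each volunteer's domes to find out. Half will follow the existing schedule. The rest will first spend four days in growth-factor-free Advanced DMEM/F-12, containing just 1% each of HEPES, GlutaMAX and penicillin/streptomycin, renewed after two days. I'll check that lumens have become bigger and more frequent, then give complete PneumaCult-ALI plus DAPT on alternate days. That route can produce dense cilia in nearly every organoid 6–10 days later. I'll count all organoids in both halves, and inspect any quiet ones for missing lumens before extending DAPT.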